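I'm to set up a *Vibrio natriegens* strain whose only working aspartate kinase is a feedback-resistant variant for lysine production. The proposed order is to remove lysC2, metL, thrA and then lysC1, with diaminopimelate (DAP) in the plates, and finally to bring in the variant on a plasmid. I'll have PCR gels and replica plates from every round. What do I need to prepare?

Clearing out the native genes on DAP before adding the replacement is customary, but it stalls at the last active kinase, where no mutants come through. That rests on slim evidence from one background, and nobody knows the reason. LysC3 won't cover the loss, so my critical step is lysC1. Three easy rounds beforehand will tell me nothing about feeding.

I therefore need the variant plasmid early, without the guide target or homology arms, plus an empty vector. I'll put each into the triple mutant and attempt the lysC1 deletion in both together, giving the empty-vector cells DAP, lysine, threonine and methionine. I mustn't preculture that LysC1-only parent in mineral medium with all three amino acids, because it won't grow.

Chromosomal PCR will identify real deletions. DAP-dependent mutants from the fed cells would make the proposed order usable. If only the variant-bearing cells give mutants, I'll keep those. If both fail, I'll examine the editing and the variant's expression.

Supplying the kinase first isn't a demonstrated fix, but it's the sensible first attempt, so I'll start cloning now.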